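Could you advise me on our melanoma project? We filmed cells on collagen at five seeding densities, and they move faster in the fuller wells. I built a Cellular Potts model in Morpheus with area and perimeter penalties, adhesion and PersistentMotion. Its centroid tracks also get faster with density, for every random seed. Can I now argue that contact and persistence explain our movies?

First check that your simulated cells stay whole. Size penalties do not keep pixels connected, so propelled cells can fragment and slip through their neighbours, inflating speed in every replicate. Colour cells individually and count each one's connected pieces at every density, allowing for periodic boundaries. Then rerun all five densities with ConnectivityConstraint as the only change, and confirm that lone cells still migrate realistically. The trend may reverse. Be especially wary if persistence time does not rise with speed. If the acceleration vanishes with the fragments, treat it as an artefact.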